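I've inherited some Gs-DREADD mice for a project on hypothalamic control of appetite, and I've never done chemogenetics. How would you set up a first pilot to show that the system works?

I'd run a crossover feeding test, followed by staining for the receptor and phospho-CREB. That tests both the behaviour and the signalling in one small cohort.

1. Confirm the genotypes, whether the line needs Cre, and which cells express the receptor, usually rM3Ds.
2. Take about eight expressing mice and eight receptor-negative littermates, balanced for sex. Both groups get the drug, since CNO can have its own effects.
3. House them singly for a week, with saline injections on the last three days.
4. Give fresh CNO at 1 mg/kg intraperitoneally (0.1 mg/ml at 10 ml/kg) or vehicle, then swap a week later, as Gs effects can persist for days.
5. Weigh food at 1, 2, 4, 24, 48 and 72 hours, checking for spillage. Test fed mice early in the light phase if you expect more eating, or at dark onset if you expect less.
6. After washout, split each group between CNO and vehicle. Perfuse at two hours for AgRP neurons, using fed mice because fasting raises phospho-CREB. Immunostain the receptor's tag and compare the percentage of target cells with nuclear phospho-CREB (Ser133). In AgRP neurons, Gs can activate CREB without detectable Fos, so absent Fos wouldn't establish failure. For other populations, pilot both markers, with phospho-CREB at 15 to 30 minutes and Fos at 90.

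Compare baseline intake and weight too, because rM3Ds can have some activity without ligand. If nothing responds, confirm expression in one mouse, then try 3 mg/kg CNO or 0.1 mg/kg deschloroclozapine before perfusing the rest.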